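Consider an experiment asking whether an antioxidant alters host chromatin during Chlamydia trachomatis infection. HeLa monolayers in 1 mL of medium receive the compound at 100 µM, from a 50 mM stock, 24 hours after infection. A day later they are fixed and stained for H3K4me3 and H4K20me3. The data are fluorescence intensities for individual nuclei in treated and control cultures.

These intensities reflect a balance between methylation and demethylation, and late in infection demethylase activity falls as host metabolism shifts. Renewing the medium at 24 hours partly offsets the resulting hypermethylation, perhaps by resupplying iron and α-ketoglutarate. Delivering antioxidant and vehicle in new medium thus gives a valid comparison within a weakened phenotype.

Prefer addition to the spent medium. The required volume is V × C / (S − C), where V is the well volume, C the final concentration and S the stock concentration. Here it is 2.0 µL. Premix stock or solvent with 100 µL of the well's contents, return the mixture and rock.

Include untouched cultures, since only they expose lost signal, and cultures that are merely refed. Pair every condition with mock infection. Excluding inclusions, report nuclear intensities and the percentage beyond twice the paired mock mean.

Verify the phenotype in untouched cultures, then see how much survives refeeding and vehicle addition, as the latter is not guaranteed to be harmless. Finally, compare antioxidant with vehicle, using inclusion fluorescence to detect indirect effects through bacterial growth.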